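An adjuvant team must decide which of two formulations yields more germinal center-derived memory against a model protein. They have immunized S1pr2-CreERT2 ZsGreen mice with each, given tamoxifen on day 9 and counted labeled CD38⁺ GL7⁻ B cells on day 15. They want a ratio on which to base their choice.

Each count includes activated cells that became memory outside germinal centers, possibly half, even with later tamoxifen. If f is the germinal center-derived fraction of count N, the required ratio is f₁N₁/(f₂N₂). Raw counts suffice only if the fractions match.

To estimate each f, repeat with Vav-tTA and tetO-H2B-mCherry added, give doxycycline on days 6–12, and measure the share of labeled memory that division has made mCherry-low. Isotype gates lose genuine output, and bait can enrich contaminants. Findings differ across labs, so verify under both adjuvants that low cells are more mutated.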